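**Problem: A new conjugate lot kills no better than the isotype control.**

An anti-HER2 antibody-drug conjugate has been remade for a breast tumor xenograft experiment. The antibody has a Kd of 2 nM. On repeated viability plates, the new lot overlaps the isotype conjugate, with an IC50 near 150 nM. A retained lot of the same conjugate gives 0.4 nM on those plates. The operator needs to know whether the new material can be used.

Most people would hold the lot and check its quality, and that is correct here. Matching the isotype is uninformative when background killing occurs well below an antibody's Kd, as can happen with moderate binders carrying very potent payloads. Here, occupancy at the isotype's IC50 should be 150/(150 + 2), or about 99%, and the retained lot shows that the assay detects this conjugate's selectivity.

Treat the failure as real. Check identity, concentration, drug loading, aggregation and specific cell binding. Remake the lot if necessary, and confirm its potency before dosing animals.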